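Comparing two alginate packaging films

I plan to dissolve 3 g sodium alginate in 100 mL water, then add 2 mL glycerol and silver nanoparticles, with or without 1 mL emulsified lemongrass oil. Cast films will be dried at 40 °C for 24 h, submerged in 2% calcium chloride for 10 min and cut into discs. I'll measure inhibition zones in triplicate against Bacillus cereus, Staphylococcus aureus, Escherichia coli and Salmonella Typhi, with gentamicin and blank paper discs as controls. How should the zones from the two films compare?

Both films should inhibit growth by releasing silver ions, and the lemongrass film should generally give larger zones because its citral damages bacterial membranes. The gain may be greater for B. cereus and S. aureus, which lack a protective outer membrane.

Paper blanks do not test the carrier, so could it be producing zones itself? Alginate is essentially inactive, and glycerol and calcium chloride inhibit only at concentrations well above those a small disc would sustain in the surrounding agar. Both films also share these ingredients, so they would not explain a difference.

Expect silver plus oil to outperform silver alone, and credit a reproducible increase to adding the oil.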